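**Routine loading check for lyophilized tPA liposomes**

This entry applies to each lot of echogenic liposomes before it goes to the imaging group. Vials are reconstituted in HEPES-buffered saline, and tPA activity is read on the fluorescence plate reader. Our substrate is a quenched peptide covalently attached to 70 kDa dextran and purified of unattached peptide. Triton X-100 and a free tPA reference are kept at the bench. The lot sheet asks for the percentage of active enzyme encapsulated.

1. **Use the ordinary comparison of intact and lysed samples.** It becomes misleading when a small substrate reaches enclosed enzyme, as free peptides can in freeze-dried liposomes. Our peptide is tethered to a protein-sized polymer that stays outside, so an inhibitor protection step is unnecessary.
2. **Treat one aliquot with 0.5% Triton for five minutes, and give another the same volume of buffer.** These supply total and accessible activity, respectively.
3. **Treat the free reference in both ways.** Its rate with Triton divided by its rate without gives a correction factor for detergent effects on activity and fluorescence.
4. **Record blank-corrected initial slopes at several dilutions.** Only rates proportional to concentration can be compared.
5. **Divide the lysed rate by the correction factor, then enter 100 × (1 − intact/corrected lysed).** This is the share of activity that the membrane concealed.
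6. **Revalidate if the substrate is ever replaced with a free peptide.** Reports of peptide access vary between labs, so check at that point whether intact liposomes retain activity in excess PAI-1 and lose it with detergent plus PAI-1.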